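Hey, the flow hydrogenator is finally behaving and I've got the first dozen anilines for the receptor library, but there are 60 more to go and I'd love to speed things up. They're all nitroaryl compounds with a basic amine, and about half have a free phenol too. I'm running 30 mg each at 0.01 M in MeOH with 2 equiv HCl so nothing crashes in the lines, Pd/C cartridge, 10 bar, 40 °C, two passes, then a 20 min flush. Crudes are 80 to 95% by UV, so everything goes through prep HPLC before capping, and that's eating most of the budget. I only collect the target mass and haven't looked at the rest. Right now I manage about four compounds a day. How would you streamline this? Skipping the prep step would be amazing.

I'd skip the intermediate prep, cap the crudes and purify only the final compounds. At 80 to 95% that is usually fine, provided the impurities don't become close analogues that coelute with your products.

First spend an hour on the minor peaks in your existing LCMS data, or rerun a few crudes. Relative to the aniline, +30 is starting nitro, +16 suggests hydroxylamine, and masses near double suggest azo or azoxy dimers. Those call for more contact time or a fresh cartridge. A +14 peak could be nitroso, but if it grows on another pass, especially alongside +28, suspect N-methylation from methanol on palladium. That one matters because the monomethyl aniline can be capped too, so lower the temperature or try aqueous THF. Loss of 34 from an aryl chloride is dechlorination, for which sulfided Pt/C is better. Color that develops after collection suggests aminophenol oxidation, so keep those acidic and cap promptly.

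With HCl in the feed, electron-rich phenols might also gain a ring chlorine, even under hydrogen. Yours may not, but the chloro analogue would be capped too, so look for a 3:1 pair at +34 and +36 in positive mode. If it appears, purify those crudes before capping and run the remaining phenols as free bases with acetic acid, rechecking solubility and removing the acid before capping.

For throughput, try 0.025 M in a single pass at 0.5 to 1 mL/min, checking solubility first and raising the pressure to 30 bar or so if conversion drops. Each sample is then only about 4 mL. Collect the flush in five-minute portions once to see when carryover ends, and shorten it accordingly. Ten to twelve compounds a day seems realistic.

Evaporate in parallel, removing the methanol thoroughly, and cap with an extra 2 to 3 equivalents of DIPEA to cover the HCl. Add the base last for the phenols to limit oxidation. If you're acylating, stay near one equivalent of reagent, and cleave any phenyl ester with potassium carbonate in methanol.

The basic amine also lets you clean up the capped products on SCX cartridges, washing with methanol and eluting with 2 M methanolic ammonia. This won't remove basic byproducts, so send anything below your purity cutoff to prep. Pilot the sequence on four compounds you've already made, including two phenols, then run the rest in batches.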